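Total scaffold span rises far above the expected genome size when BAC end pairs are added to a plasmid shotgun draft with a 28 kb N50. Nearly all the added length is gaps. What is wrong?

Most likely your scaffolds are interleaved. BAC pairs jump over several 28 kb pieces, so neighbours land in separate chains, each counting the others' sequence as gaps. Even dense BAC ends cannot reliably order them.

Map the BAC ends back, then check these in order:

- If other pieces link into the gaps, rebuild with plasmid pairs first, intermediate links next and BACs last. For the intermediate links, align to a close, collinear relative's assembly, even a fragmented draft. Borrow order and orientation, never bases, and check against a genetic map for rearrangements. Failing that, sequence 40 kb fosmid ends. Use a scaffolder that can insert contigs into gaps.
- If gaps are consistently oversized, compare your insert setting with pulsed-field sizing of about 20 clones, and check read orientation. Pairs within your short contigs will underestimate insert size.
- If joins rest on single or repetitive hits, mask repeats and require at least two uniquely mapped clones.

Meanwhile, judge assembly size by ungapped length.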